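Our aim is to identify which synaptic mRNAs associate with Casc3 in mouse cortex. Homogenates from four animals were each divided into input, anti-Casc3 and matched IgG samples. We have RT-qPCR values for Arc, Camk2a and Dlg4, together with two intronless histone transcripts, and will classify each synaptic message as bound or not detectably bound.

A quick normalization to histone RNA could misclassify modestly bound messages as unbound, because Casc3 and eIF4A3 also contact intronless RNAs in human cells. Calls will instead rest on each amplicon's Casc3 percent input divided by its own IgG percent input, calculated per animal. Histone messages will be scored identically as potentially weak binders.

Reports conflict for intronless transcripts, and the effect in mouse cortex could be slight. Before designating either histone RNA a negative, we will require near-IgG recovery that does not decline in Casc3-depleted mouse neurons.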